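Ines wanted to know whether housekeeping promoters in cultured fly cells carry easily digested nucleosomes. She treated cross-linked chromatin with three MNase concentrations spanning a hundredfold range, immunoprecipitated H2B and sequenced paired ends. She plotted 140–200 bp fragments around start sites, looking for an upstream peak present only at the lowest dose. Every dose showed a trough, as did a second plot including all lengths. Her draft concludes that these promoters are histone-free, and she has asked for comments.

Troughs like these can arise because even the lowest dose cuts fragile nucleosomes internally. Their DNA still comes down with H2B, but in pieces too short for Ines's first plot. Such pieces may make up only a few percent of the library, so intact nucleosomes swamp them in her second. Neither plot establishes that histones are absent.

She should replot the lightest digest using only fragments under 140 bp, as counts per million of that size class. This is the essential change. She should then call peaks with at least five fragments, keeping those that overlap no ordinary nucleosome or have at least fourfold more normalized short than mononucleosomal signal.

Next, she should normalize the other digests likewise and regress log2(short CPM + pseudocount) on log2(concentration), using the median of sample medians as the pseudocount. After removal of the GC trend by LOESS (span 0.1), strongly negative slopes indicate fragility. A short-fragment peak that sits inside her trough and fades with dose would overturn the draft's conclusion.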